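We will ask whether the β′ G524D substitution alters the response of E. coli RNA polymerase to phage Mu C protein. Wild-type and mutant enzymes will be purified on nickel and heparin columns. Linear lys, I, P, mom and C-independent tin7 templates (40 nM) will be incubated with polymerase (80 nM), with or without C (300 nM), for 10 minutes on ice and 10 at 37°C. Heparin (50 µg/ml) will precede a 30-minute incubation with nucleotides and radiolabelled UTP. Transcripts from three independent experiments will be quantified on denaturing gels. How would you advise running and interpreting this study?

The informative quantity is how much C changes transcription by each enzyme at each promoter. Heparin captures free polymerase, so the assay mainly counts complexes that formed during preincubation, survived the challenge and escaped to make a full-length transcript.

One concern is that the preparations could differ in active fraction or σ70 content, since heparin chromatography can separate core from holoenzyme. With only a twofold excess of polymerase over DNA, a twofold activity difference could noticeably change yields. However, it should affect tin7 too, and it should largely cancel in comparisons with and without C. Checking σ70 content and matching activity on tin7 without C should keep this small.

The substitution might also make open complexes more sensitive to heparin. To imitate an activation defect, this would have to spare tin7 while removing much of the signal elsewhere. That is possible but not especially likely, given that tin7 is a close variant of the mom promoter. A short, fixed interval before nucleotide addition limits the effect.

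Finally, a 30-minute endpoint could conceal slower promoter escape if both enzymes eventually finish. This limits what a negative result means, but it would not create a false loss of activation.

The study can proceed as designed. Run both enzymes side by side in the same magnesium-containing buffer, with one batch of C, and quantify run-off bands within the detector's linear range. Report yields with and without C, normalised to the same enzyme's tin7 yield without C, and avoid fold activation where basal signal approaches background. Reduced C-dependent transcription with preserved tin7 activity supports an impaired response to C, either generally or at particular promoters. A similar reduction everywhere suggests a general enzyme defect. Neither result shows that residue 524 contacts C, and identifying the affected step would require binding, promoter-opening and abortive-transcription assays.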